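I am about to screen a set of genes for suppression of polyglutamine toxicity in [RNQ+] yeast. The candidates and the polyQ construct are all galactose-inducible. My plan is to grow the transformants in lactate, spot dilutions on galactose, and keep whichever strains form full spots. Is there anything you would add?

Add an overnight preculture in selective 2% galactose for part of every culture. PolyQ aggregates so quickly that suppressors induced with it, even Hsp104, may otherwise yield only scattered colonies, and you would reject them.

Spot both sets at matched densities. Pilot the timing, since supporting evidence is narrow: preinduced Hsp104 should grow evenly while empty vector stays inhibited. Select hits mainly by uniform rescue after preinduction. In the direct set, count isolated colonies against empty vector, because a repeatable excess supports suppression, probably through gradual depletion of Rnq1 seeds.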